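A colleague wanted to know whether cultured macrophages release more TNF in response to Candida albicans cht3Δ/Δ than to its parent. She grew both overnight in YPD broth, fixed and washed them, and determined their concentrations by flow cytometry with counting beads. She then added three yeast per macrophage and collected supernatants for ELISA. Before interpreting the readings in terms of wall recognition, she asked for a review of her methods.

A cytometer counts particles, and how many cells a cht3Δ/Δ particle contains depends on how the strain was grown. In YPD broth, at either 30°C or 37°C, it stays in chains and clusters. If these average m cells, her mutant wells received about 3m yeast per macrophage, packaged as larger objects. A TNF difference could therefore reflect dose or particle size. Overnight growth to stationary phase does not undo the connections, and sonication cannot be relied upon to break them.

The experiment should be repeated with yeast grown on nutrient-poor Winge agar, where the defect is not apparent. Both strains need identical handling.

1. Pour plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. Streak each strain and incubate for 24 hours at 30°C.
3. Restreak on fresh plates and allow another 14 hours at 30°C.
4. Lift the cells off the agar, wash them and resuspend in PBS. A broth passage would let clusters form again, and liquid Winge is unsuitable because it is also used to induce filaments.
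5. Inspect a few hundred particles per strain and calculate m as cell bodies divided by particles. Include broth-grown mutant as a positive control for clustering. The plate samples should look alike, consisting mainly of single cells and budding pairs.
6. Fix and count as before. Draw singlet gates on area versus width, in forward scatter first and side scatter second, and check that similar fractions of each strain pass. If clusters persist, count cell bodies by microscopy, remembering that particle size would still differ.

The inspection matters because the support for normal separation is sparse and qualitative, and other agars or temperatures would need their own check. Her report should also name the medium and growth phase. Chitin exposure can vary with both, so the response to plate-grown yeast may not predict the response to broth-grown yeast.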